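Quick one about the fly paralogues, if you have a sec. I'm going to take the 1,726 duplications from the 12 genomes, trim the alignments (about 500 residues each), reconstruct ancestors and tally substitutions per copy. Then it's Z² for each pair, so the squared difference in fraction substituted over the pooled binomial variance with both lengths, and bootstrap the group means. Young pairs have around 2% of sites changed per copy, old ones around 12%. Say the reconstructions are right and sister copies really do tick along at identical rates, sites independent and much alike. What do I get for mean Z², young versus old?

The issue is whether the score expected by chance grows with divergence. With 500 sites per copy, young pairs carry about 10 substitutions per copy and old pairs about 60. Under equal rates, the expected squared difference between the two fractions is 2p(1 − p)/500, which is about 0.000078 at 2% and 0.00042 at 12%. Raw differences are therefore larger in old pairs. However, the pooled binomial variance estimates exactly this quantity, so the growth cancels in Z².

Small counts could upset that cancellation, because the denominator is estimated from the same data. Given the total number of changed sites in a pair, their split between the copies is hypergeometric, and the expected Z² is N/(N − 1), where N is the combined length. That gives 1,000/999 whatever the total, provided it is not zero. Pairs without substitutions are undefined, but with about 20 expected even in young pairs, they should be negligible.

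Repeated hits at a site make the observed fraction understate the true number of events, particularly in old pairs. Each site is still either changed or unchanged, with the same probability in both copies, so the binomial model holds.

Mean Z² should therefore be about 1 in both young and old pairs, with no trend with age. Individual scores will roughly follow a chi-squared distribution with one degree of freedom and variance near 2. If the duplications divide about evenly, each mean will have a standard error of roughly 0.05, giving 95% bootstrap intervals of about 0.9 to 1.1.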